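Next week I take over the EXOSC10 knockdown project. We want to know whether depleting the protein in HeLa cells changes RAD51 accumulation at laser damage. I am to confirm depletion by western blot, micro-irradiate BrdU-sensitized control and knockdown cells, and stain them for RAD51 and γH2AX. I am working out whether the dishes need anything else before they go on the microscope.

EXOSC10 and HeLa laser stripes together remind me of the hour in 40 nM actinomycin D. That step is for imaging EXOSC10 itself, whose concentration in nucleoli makes its stripes difficult to see. Here I only detect EXOSC10 on a blot. My stripes are RAD51 and γH2AX, which can be scored without the drug, and adding it could disturb the repair process I am studying. I will sensitize, irradiate and stain as usual, with no pretreatment, and compare the fraction of γH2AX stripes containing RAD51.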